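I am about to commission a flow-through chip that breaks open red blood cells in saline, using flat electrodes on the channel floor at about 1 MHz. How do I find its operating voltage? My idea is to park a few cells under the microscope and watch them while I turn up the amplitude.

Measure it on a moving stream. Parked cells can come to rest mid-electrode and remain whole even when the chip destroys passing ones, although this has only been noted in passing.

First see that cells leave the unpowered chip. Then energise it for up to about 20 seconds, keeping it well under 55 °C. Success means that the outlet empties while the inlet stays populated, and that cells return at switch-off. Cool between runs and chart voltage against speed, since quicker streams need more volts. Take your operating voltage from that chart at your working speed.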